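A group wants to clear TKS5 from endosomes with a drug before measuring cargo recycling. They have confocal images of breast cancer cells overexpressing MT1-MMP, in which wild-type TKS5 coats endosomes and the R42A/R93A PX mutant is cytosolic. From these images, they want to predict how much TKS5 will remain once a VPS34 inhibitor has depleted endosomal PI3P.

Most people would equate drug with mutant and predict that nothing remains. But write recruitment as R(lipid, partner). R42A removes detectable lipid binding, whereas R93A removes MT1-MMP association, each largely sparing the other activity. The double mutant therefore measures R(0,0), which cannot determine the drug's outcome, R(0,1).

The appropriate estimate is R42A's endosomal enrichment divided by wild type's, at matched expression. First check both single mutants by lipid binding and MT1-MMP co-immunoprecipitation. Expect R93A to leave endosomes and R42A mostly to stay, so the inhibitor should leave much of the TKS5 in place.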